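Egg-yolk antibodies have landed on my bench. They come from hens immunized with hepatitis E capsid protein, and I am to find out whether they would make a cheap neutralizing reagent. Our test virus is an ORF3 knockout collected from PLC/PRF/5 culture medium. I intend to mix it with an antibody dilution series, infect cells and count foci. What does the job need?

The virus needs preparing first. Even without ORF3, it leaves these cells in a quasi-envelope that hides the capsid, so strongly neutralizing sera look negative. That is established for a genotype 3c mutant with wild boar and rabbit sera, and I will assume that yolk antibodies face the same barrier. Deoxycholate dissolves the membrane while leaving capsids infectious. I will therefore incubate clarified medium with 1% sodium deoxycholate for 2 hours at 37°C, ultrafilter at a 50,000 molecular weight cutoff, and give every antibody dilution the same infectious dose of retained virus.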